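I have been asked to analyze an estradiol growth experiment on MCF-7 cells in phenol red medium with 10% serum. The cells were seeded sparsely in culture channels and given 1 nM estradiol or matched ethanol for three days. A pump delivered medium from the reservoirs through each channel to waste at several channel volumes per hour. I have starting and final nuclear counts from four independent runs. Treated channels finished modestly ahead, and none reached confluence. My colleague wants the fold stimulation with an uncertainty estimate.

A modest estradiol effect in ordinary serum makes me ask what the cells were sitting in. When breast cancer cells stay in the same medium for days, their secreted factors build up and blunt the growth response. For a static plate dosed once, I would want a repeat with sparse seeding and complete daily replacement, since more hormone would not fix that.

Here, though, the medium passed through once and went to waste, turning over several times an hour. Secreted material was being carried away throughout the experiment. There was no old medium to remove, so manual changes would add nothing. I can analyze these counts in the usual way.

1. I will check the images for bubbles, detached patches and counting errors, applying the same exclusion rules to both groups.
2. I will confirm that starting counts were comparable, then divide each channel's final count by its starting count to allow for small seeding differences.
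3. Within each run, I will average those values for the estradiol channels and divide by the average for the ethanol channels. That gives one stimulation ratio per run.
4. I will take the natural logarithm of the four ratios and calculate their mean and standard deviation. The runs are my independent replicates, so I will not treat separate image fields as extra observations.
5. I will calculate the 95% interval as the mean ± 3.18 × standard deviation/√4, then exponentiate the mean and both limits.
6. I will plot all four ratios beside that estimate and state the serum, dose, flow rate and duration.

If the interval excludes 1, I will report stimulation of the measured size. If it includes 1, I will say that these runs do not clearly resolve an effect. Either way, the result describes added estradiol in ordinary serum under flow, and I have no reason to redesign the experiment.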